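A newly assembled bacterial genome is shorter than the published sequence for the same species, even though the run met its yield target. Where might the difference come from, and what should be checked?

Most often the difference comes from collapsed repeats, followed by real variation between strains. Short reads cannot separate near-identical rRNA operons, insertion sequences or duplications, so several copies are assembled as one. This commonly costs around 1 to 3% of the length, and extra yield won't recover it. Strains of one species, meanwhile, can differ by 10% or more through prophages, islands and plasmids, so compare against several complete genomes and confirm the species by average nucleotide identity, expecting about 95% or above.

The next possibility is too little usable coverage, since yield describes the run rather than your sample. Uneven pooling, adapters, contamination or GC bias can leave parts of the genome thinly covered. Aim for at least 30x after trimming, preferably 50x or more. Top up if depth is low throughout, or make a PCR-free library if the dropouts follow GC content. Also check whether your pipeline discarded short or unplaced contigs, and whether both totals include plasmids.

The quickest way to separate these is to map the reads to the published genome, keeping reads that map to several places, and inspect the regions missing from your assembly. If they are well covered, the sequence is in your sample and was collapsed or filtered out. Collapsed contigs also show a multiple of normal depth when you map back to your own assembly. Sharply bounded blocks with no coverage suggest true absence, especially when reads join the two flanks. Ragged, shallow coverage points to the library.

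Run QUAST and CheckM alongside this. Completeness above about 95% with contamination below 5% supports a sound draft, although it says little about repeats or accessory genes. If those checks pass and the gaps are repeats or strain-specific regions, nothing needs redoing. If you need the exact size, add about 50x of long reads, keeping in mind that size selection can lose small plasmids. For a single important region, PCR across it is cheaper.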